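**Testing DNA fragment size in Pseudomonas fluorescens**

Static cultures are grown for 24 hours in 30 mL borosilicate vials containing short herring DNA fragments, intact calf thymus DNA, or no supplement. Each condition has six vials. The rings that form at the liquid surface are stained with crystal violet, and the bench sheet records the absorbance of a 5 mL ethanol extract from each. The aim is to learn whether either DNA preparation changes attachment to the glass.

Do not interpret the bench sheet until each vial has a second reading. DNA-treated rings can hold back more dye from ethanol than control rings do, erasing a real increase even when all six replicates agree.

1. Drain the vials and examine them over a white card, because uneven leftover color warns of uneven extraction.
2. Whatever you see, treat all eighteen with 5 mL of 10% (v/v) acetic acid for an hour, wetting the whole ring. This frees dye that ethanol missed.
3. Record absorbance at 570 nm against the acid. If rings remain visible, repeat for the whole set until readings approach the blank, so that extraction is complete.
4. Process sterile vials of each medium identically, since DNA itself can stain.
5. Calibrate in each solvent, because the dye's absorbance differs between them. Each fraction's mass is blank-corrected absorbance × dilution factor × volume / calibration slope.
6. Present both fractions and their total for each preparation, since the acid may change one comparison and leave another standing. Describe the outcome as bound dye unless you have also counted cells.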